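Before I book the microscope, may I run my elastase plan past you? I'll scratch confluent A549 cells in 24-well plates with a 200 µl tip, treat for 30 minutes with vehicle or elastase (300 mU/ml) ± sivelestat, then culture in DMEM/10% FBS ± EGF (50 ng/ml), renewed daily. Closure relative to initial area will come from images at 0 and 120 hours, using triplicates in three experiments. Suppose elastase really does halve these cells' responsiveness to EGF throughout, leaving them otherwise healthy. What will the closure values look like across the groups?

My first thought is how much these cells will do without added EGF. Ten percent serum already drives both migration and proliferation. That would be tolerable if you imaged while the gaps were still open, but a 200 µl tip leaves roughly 0.5–1 mm, which A549 cells in full serum usually close in about two to four days. Your 120 hours also allows time for roughly five doublings.

Would halving EGF responsiveness hold a wound open that long? It shouldn't, because even cells given no EGF should finish, and your elastase-treated cells are otherwise healthy. Any early lead from EGF disappears as the slower wells catch up.

I'd use about 0.5–1% serum, pilot images at 0, 12, 24 and 48 hours, and compare the EGF-induced gain in closure rate while gaps remain. As planned, expect about 100% closure in every group, with or without EGF, elastase or sivelestat, even though the elastase effect is real.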